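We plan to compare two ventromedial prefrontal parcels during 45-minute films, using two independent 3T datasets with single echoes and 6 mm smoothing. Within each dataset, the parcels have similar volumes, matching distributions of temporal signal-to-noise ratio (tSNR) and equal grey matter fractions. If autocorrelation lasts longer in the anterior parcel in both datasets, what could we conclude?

You are ranking locations by a score that more than one thing can raise, and such scores can pick a winner for an irrelevant reason. In microscope image alignment, a patch containing both bare glass and tissue can outscore the correct position because meaningless pairings count as agreement. Your equivalent would be low tSNR, which can accompany long autocorrelation near the sinuses, probably through slow noise. Reports are mixed, so it is something to check whenever parcels differ in tSNR.

Yours have matching distributions, however, so a dependence on tSNR would favour neither. Go ahead and compare each participant's parcel medians as usual. You could conclude that the BOLD signal is reproducibly more persistent in the anterior parcel, and that tSNR does not explain the difference.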